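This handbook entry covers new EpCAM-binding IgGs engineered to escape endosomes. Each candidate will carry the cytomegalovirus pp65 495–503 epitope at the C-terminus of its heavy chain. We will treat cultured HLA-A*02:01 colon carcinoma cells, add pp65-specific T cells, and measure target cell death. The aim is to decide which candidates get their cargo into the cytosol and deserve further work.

1. **Clone pp65 480–516, and do not stop at 503.** This choice matters most. The 480–503 fusion loads surface MHC-I without entering the cell, and it triggers killing even when the receptor is absent or the antibody cannot escape endosomes. The 13 native residues after the epitope remove that background while keeping killing comparable to that with free minimal peptide. Nobody has settled whether the whole fusion or a clipped piece does the loading, but the tail works in either case.

2. **Leave both flanks untrimmed.** Tails under about seven residues give no display even at 37 °C, and about 13–16 give the strongest killing. Retain the 15 upstream residues, a working length that is not a proven optimum. The bare epitope joined straight to the linker is not displayed.

3. **Test each new carrier in the cold.** Incubate HLA-matched cells for 3 hours at 4 °C with 4 µM fusion, carrier alone or minimal peptide. Stain for peptide–MHC, keeping everything cold. Chilling suppresses uptake, so this detects loading from outside.

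4. **Read the peptide control first.** Minimal peptide loads directly, so if it fails, troubleshoot before interpreting other samples. If it works and the fusion stains above carrier alone, change the tail and repeat.

5. **Once the cold test is clean, run a warm comparison.** Test the fusion beside its escape-deficient version at 37 °C, at your working dose and in the actual killing assay. T cells can respond to loading that is too sparse to stain.

6. **Decide from that pair.** If both cause killing, redesign, because the signal does not require escape. If neither does, investigate delivery and processing. If only the escape-competent fusion causes killing, advance it.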